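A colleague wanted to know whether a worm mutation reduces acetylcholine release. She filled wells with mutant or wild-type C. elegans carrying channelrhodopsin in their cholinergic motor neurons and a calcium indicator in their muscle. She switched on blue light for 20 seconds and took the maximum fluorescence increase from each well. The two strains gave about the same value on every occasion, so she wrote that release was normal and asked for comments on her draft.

Muscle calcium can reach a normal peak even when vesicle loading or priming is severely impaired, probably because the muscle becomes more excitable. Such defects show up as an earlier decline under sustained stimulation, presumably as usable vesicles run out. Her recordings ended about when the difference would begin, so they cannot support her conclusion.

She should record a baseline and then keep the light on for about 120 seconds, using roughly 1,000 animals per well and at least three independent replicates. After subtracting the blue-light offset and confirming that worms raised without retinal give flat traces, she should calculate N(t) = ΔF(t)/ΔF(peak) for each well. If the mutant fatigues early, mutant minus wild-type N(t) will turn negative after roughly 20–25 seconds.

Mean N(t) over 90–120 seconds is a reasonable starting score. It is unvalidated, so she should tune the window on pilot controls, fix it, and check it on fresh ones. A lower score would point to impaired transmission, although it would not identify which step had failed.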